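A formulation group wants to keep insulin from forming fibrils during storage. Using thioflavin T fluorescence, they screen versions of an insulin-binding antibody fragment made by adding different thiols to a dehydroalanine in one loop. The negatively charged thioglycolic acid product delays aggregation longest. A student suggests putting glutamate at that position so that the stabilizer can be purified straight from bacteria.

**1. What activity should the group expect from the glutamate protein?**

They should plan for the extra protection to disappear, and even the original protection is not guaranteed. Glutamate approximates the adduct's charge and size, but dehydroalanine chemistry also scrambles the alpha carbon and may shift the loop. If the benefit depends on the D epimer or an altered conformation, bacterial expression will miss it. Neither cause is proven, and there is too little evidence to give odds for glutamate.

**2. Which experiment would justify the replacement?**

They should titrate the original fragment, the adduct, the glutamate mutant and the chemically treated glutamate mutant side by side. The fourth sample reveals any benefit from the treatment itself. Unseeded curves report on nucleation combined with growth, while reactions with about 30% preformed seeds isolate elongation. Replacement is justified only if glutamate reproduces the adduct's dose response and inhibits the same steps.

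**3. Would correct masses and matching circular dichroism spectra suffice?**

No. Epimers weigh the same, and a local loop change can leave the spectrum unaltered. Until activity is compared, the stabilizer must be made chemically.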